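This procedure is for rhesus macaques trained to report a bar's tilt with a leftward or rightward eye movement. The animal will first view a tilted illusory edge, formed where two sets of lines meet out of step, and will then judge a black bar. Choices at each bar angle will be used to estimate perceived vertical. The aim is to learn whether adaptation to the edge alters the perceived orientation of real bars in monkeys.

In humans, a bar on blank gray can miss this transfer, even at equal mean luminance, because changing the background weakens the aftereffect. Monkeys may differ, but allowing for it costs only one condition and its baseline.

1. Build a test background with the inducers' orientation, width, spacing and luminance, so that it resembles the adapting display.
2. Remove the offsets, so that no edge remains. Place the continuous lines midway between the adaptor's line positions and draw the bar on top.
3. Keep a gray condition of equal mean luminance, to show how much the background matters.
4. Collect unadapted choices on both backgrounds, because the lines may bias apparent tilt.
5. Counterbalance the adapted blocks, so that order cannot masquerade as a background effect.
6. Subtract each background's baseline subjective vertical from its adapted value, which cancels additive biases. Compare these shifts directly within each animal.

Report both shifts. If the bar shifts among lines, conclude that adaptation transfers in that animal, even if gray shows nothing.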